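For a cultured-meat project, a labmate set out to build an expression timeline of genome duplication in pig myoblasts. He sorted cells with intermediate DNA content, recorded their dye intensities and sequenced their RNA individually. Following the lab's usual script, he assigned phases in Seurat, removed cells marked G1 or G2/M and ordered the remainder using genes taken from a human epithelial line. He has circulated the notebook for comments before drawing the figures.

The timeline needs rebuilding, starting with restoring the deleted cells. In Seurat, G1 means only that two scores based on human tumor markers were both negative. In mouse embryonic stem cells, this can mislabel most of a pure S-phase sample, far more than the quarter expected if scores centered on zero. Late-S cells also tend to be called G2/M, so his filter may have left mainly early S.

A mismatch of species or cell type is the suspected cause, and its effect in pig myoblasts is not established. He can check by comparing dye intensities across the labels. Those intensities also give him a better interim ordering.

The borrowed genes are the other major weakness, since S-phase progression markers may overlap little between systems. He needs markers tied to how much DNA each myoblast has copied.

To get them, he should sort new S-phase cells and G1 controls, then lyse them individually with carboxylic acid magnetic beads. The supernatant supplies full-length RNA-seq, while the bead-bound DNA is amplified and sequenced to around four million reads per cell. He should count reads in 40–80 kb bins, enlarge the bins if reads are scarce, correct against the controls and call replication with a two-state hidden Markov model. With X, abnormal chromosomes and blacklisted regions removed, each cell's score is 100 × replicated bins / analyzed bins. Only cells at 10–90% should go forward.

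Next, he should model log expression against that score with generalized additive models, selecting genes at a false discovery rate of 0.01–0.05 that reach 1 TPM in at least a fifth of cells. A diffusion map of those genes should follow the score, and PLK1 should climb along the trajectory in independent myoblast data. The resulting panel orders cells within S-phase but is not validated for assigning other phases.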